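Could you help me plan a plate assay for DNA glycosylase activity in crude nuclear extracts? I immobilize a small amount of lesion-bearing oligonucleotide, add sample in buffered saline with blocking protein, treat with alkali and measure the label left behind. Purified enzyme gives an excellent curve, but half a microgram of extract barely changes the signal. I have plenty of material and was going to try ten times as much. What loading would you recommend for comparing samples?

Change the buffer before raising the load. Extract supplies DNA-binding proteins along with the glycosylase, and they probably cover your substrate. Going beyond about 0.5 µg per well is therefore likely to reduce cleavage further, however good the standards look. That figure is a loose guide drawn from uracil excision, so check it for your lesion.

Give those proteins something else to bind by including nonspecific DNA in all reactions, standards too. Begin with 1 µg/ml herring sperm DNA. At your largest intended load, vary its concentration and keep the lowest that maximizes cleavage while leaving the standards unchanged. Blocking protein is no dependable substitute.

Next, follow an extract incubation with excess purified enzyme before adding alkali. Cleavage should equal that from enzyme alone if the substrate is accessible.

Then run several extract loads. Describe the standard signals with y = A·exp(−Bx) + C and calculate activity as x = −ln[(y − C)/A]/B, staying clear of the plateau. Choose a load at which activity scales with protein and a lesion-free oligonucleotide survives intact.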